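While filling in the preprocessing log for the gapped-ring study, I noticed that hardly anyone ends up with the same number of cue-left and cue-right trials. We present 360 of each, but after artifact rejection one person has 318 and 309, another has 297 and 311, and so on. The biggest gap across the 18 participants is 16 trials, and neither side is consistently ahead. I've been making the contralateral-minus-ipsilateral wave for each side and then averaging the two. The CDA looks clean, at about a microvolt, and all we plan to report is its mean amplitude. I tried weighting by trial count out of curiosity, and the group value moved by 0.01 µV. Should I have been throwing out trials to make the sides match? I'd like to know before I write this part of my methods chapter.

No, keep all the trials. Slightly unequal counts are the normal result of artifact rejection, and what you've been doing is correct.

Mean amplitude isn't biased by the number of trials. An average with fewer trials is a little noisier, but it isn't systematically larger or smaller. The advice to match counts mainly concerns peak amplitude, where extra noise tends to produce more extreme peaks. Discarding good trials here would only cost you a little precision.

Making the difference wave for each side and then averaging the two equally is also the method I'd keep, because any fixed difference between the hemispheres cancels regardless of the counts. Weighting by trial count can let a little of that asymmetry through, although with a gap of at most 16 in roughly 300 trials, the two methods are bound to agree closely. Your 0.01 µV change is about 1% of the effect, and it needs no further analysis.

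For the chapter, you could write: "Contralateral-minus-ipsilateral difference waves were computed separately for cue-left and cue-right trials and then averaged with equal weight. Of the 360 trials presented per side, a mean of [number, range] cue-left and [number, range] cue-right trials remained after artifact rejection. CDA was quantified as the mean amplitude from [start] to [end] ms at [electrode pairs]. Trial counts were not equated, as mean amplitude is not biased by trial number."

Fill in the counts from your log, put your rejection criteria alongside them, and that part is done.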